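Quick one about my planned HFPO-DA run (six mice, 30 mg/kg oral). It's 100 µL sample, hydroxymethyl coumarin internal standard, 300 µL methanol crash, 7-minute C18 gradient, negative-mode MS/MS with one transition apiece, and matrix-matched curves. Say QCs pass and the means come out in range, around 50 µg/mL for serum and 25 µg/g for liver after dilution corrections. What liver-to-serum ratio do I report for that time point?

Report a liver-to-serum ratio of about 0.5. That is 25 µg/g divided by 50 µg/mL, so strictly it is 0.5 mL/g, though it is usually given without units by taking tissue density as about 1 g/mL. The true density of liver is only around 5% higher, which makes no practical difference.

The one feature of the method I paused over is the coumarin internal standard. It is unlike HFPO-DA and probably won't co-elute with it, so it can't be relied on to track ion suppression, and liver and serum extracts may suppress differently. For that to distort your ratio, though, the samples would have to behave differently from their own calibrators. Your curves are matrix-matched, so suppression in liver is already built into the liver curve, and the same goes for serum. Passing QCs and in-range readings support that. Any remaining error should be roughly the usual 15% on each measurement, whereas you would need a twofold bias between matrices to make liver look equal to serum.

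The numbers also make physical sense. A 30 mg/kg dose spread through a few hundred millilitres per kilogram, as you would expect for an albumin-bound anion, gives serum levels of roughly tens to a hundred micrograms per millilitre.

For the write-up, if serum and liver come from the same six mice at that time point, calculate the ratio for each animal and give the mean and standard deviation. That may differ slightly from the ratio of the two means, but it should still be close to 0.5. State the dose and sampling time alongside it, and say that liver is expressed per gram of wet tissue. The result means that liver holds about half the serum concentration at that time.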